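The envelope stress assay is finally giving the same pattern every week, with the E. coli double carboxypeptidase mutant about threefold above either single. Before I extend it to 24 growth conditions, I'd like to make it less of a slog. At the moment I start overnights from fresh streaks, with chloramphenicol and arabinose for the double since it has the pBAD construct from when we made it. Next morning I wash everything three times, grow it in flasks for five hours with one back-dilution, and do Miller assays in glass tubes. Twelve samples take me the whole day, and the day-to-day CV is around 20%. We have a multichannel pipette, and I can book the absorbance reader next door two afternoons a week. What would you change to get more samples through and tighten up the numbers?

I would move growth and assays into 96-well format, but first try to cure the pBAD construct. Needing it to make the double does not mean the finished strain needs it. If it carries one of the carboxypeptidases, your five hours are also a depletion, so leftover enzyme and leaky expression could be shrinking the phenotype and adding noise, and would vary across 24 conditions.

Freeze the strain, passage a few cultures 1:1,000 daily without arabinose or chloramphenicol, and replica plate for the earliest sensitive clones. Confirm both deletions and plasmid loss by PCR, sequence the parent, current strain and cured clones, and test any extra mutation. If a cured double grows reasonably, compare it with plasmid-free wild type and singles, and drop the additives and washes. The threefold difference may change.

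If it keeps a plasmid that wild type readily loses, or cured clones are very sick or need suppressors, stay with depletion and measure the residual enzyme. Use the lowest arabinose that supports the overnight, run one time course to find where the signal plateaus, and harvest after that many doublings in every condition. Give the other strains empty vector and the same overnight medium, and remember that glucose tightens pBAD repression.

Grow 0.5 to 1 mL cultures in deep-well blocks with fast shaking, doing any washes in the block if you have a plate rotor. Start at matched densities and harvest at an OD600 of about 0.3 to 0.5. A single larger dilution can replace the back-dilution if it gives the same number of doublings. Record the OD and freeze aliquots at minus 80, so you can batch the assays on your reader afternoons.

For the assay, mix 20 µL of culture with 80 µL of Z buffer containing lysozyme and a detergent reagent such as PopCulture, since chloroform attacks polystyrene. Once the cells have lysed, add 25 µL of 4 mg/mL ONPG and read A420 every minute for an hour at 28 to 30°C. The linear slope divided by culture OD gives activity without the error of stopping reactions by hand.

Put wild type, both singles and the double for each condition on the same plate, with blanks and an aliquot of one frozen reference culture. Eight conditions in duplicate fit comfortably, making three plates per biological replicate, and I would do three replicates on separate days. Before scaling up, run your usual twelve samples both ways to check that the difference survives freezing and the change in aeration.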